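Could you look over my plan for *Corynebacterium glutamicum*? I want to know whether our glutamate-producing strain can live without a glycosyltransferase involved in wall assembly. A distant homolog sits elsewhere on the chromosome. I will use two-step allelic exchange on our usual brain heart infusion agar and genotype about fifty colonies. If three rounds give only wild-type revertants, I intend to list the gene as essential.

Repeating the exchange on your usual agar is standard, but every round shares one weakness: a viable wall mutant may not be recoverable there. Walled *Kitasatospora viridifaciens* gives no *murG* deletions on routine maltose-yeast extract agar, yet deletions selected on high-sucrose L-phase medium (LPMA) later grow and sporulate normally on that routine agar. A second enzyme, MglA, substitutes for MurG. If high osmolarity works by switching on that backup, your homolog could respond quite differently, so treat LPMA as something to test.

1. Split one transformation between your agar and complete LPMA, including its horse serum. If you counterselect with *sacB*, switch to a marker that does not depend on sucrose.
2. Take a known dispensable gene through both arms as a control.
3. Keep each arm on its own medium through both crossovers, until sensitive PCR shows no intact copy.
4. Count confirmed deletions per colony screened on each medium.
5. Move any mutants to your usual agar and compare them with the parent.

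Replace your three repeats with this comparison, and build the strain on whichever medium gives confirmed deletions.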